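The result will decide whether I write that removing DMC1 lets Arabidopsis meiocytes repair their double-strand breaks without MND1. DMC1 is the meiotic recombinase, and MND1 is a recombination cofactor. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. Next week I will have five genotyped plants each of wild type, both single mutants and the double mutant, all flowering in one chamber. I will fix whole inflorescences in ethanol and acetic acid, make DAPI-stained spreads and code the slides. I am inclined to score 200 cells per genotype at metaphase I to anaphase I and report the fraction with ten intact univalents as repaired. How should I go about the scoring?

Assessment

Ten intact univalents can mean that breaks were repaired, but also that none were made, as in spo11. Could the double mutant lack breaks? Both proteins act after break formation, and each single mutant makes breaks, so I think that is unlikely.

Wild type presents a bookkeeping problem, since its five bivalents would score as unrepaired under the proposed rule. Recording fragmentation separately from pairing solves that. Cells from one anther are also not independent, but five plants per genotype give adequate replication for a large effect.

What troubles me more is whether an unrepaired chromosome would look broken at metaphase I. Breaks form after replication, so a severed chromatid is still held to its sister by cohesin, inside tightly condensed chromatin. The mnd1 control looks damaged partly because its chromosomes are entangled and pulled against one another. If removing DMC1 abolished those connections but left breaks unrepaired, the double mutant could show ten tidy bodies, just like dmc1. Acentric pieces would come loose when arm cohesion is released at anaphase I, with further damage emerging when sisters separate at anaphase II.

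Pooling metaphase I with anaphase I therefore makes the result depend on the mix of stages. If 160 of 200 cells were at metaphase and looked intact, I could report 80% repair even though every anaphase cell was fragmented. Coding the slides would not prevent that. I cannot say that hidden breaks are probable, but they are the very alternative the claim must exclude. Whole inflorescences should already contain the later stages.

I would score each stage separately on the coded slides and base the decision on fragments and bridges from late anaphase I through anaphase II, aiming for forty such cells per plant and comparing plants as replicates. Write that repair proceeds without MND1 only if the double mutant stays about as clean as dmc1 at those stages while mnd1 clearly fragments.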